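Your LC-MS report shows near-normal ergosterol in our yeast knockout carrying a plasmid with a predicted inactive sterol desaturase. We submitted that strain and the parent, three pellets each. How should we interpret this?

Taken at face value, the strain still has desaturase activity, but these two strains alone can't show that it comes from your mutant protein. The missing control is the knockout carrying empty vector. Assuming this is ERG3 or ERG5, a true null should make essentially no ergosterol.

I'd consider these explanations, in order:

1. The mutant retains activity. A weak enzyme can maintain near-normal ergosterol, especially from a strong promoter or a 2-micron plasmid. Retest it from its native promoter on a centromeric plasmid, alongside a variant with several conserved catalytic residues replaced.

2. A wild-type copy is present, through an incorrect deletion, the wrong plasmid or a strain mix-up. Check both deletion junctions by PCR and sequence plasmid recovered from the submitted culture. Cure the plasmid before testing for the coding sequence, or it will give a positive result itself.

3. The peak includes another sterol. An erg5 mutant accumulates mainly ergosta-5,7-dienol but can also contain a trienol with the same mass as ergosterol. Ask us to confirm retention time and fragmentation against an authentic standard, and to look for accumulated precursors in the existing data.

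4. The ergosterol came from the medium. Yeast extract can supply some, but this matters mainly in oxygen-limited cultures, because S. cerevisiae takes up little sterol aerobically. Defined medium and washed pellets remove the concern.

For the next run, submit the parent with empty vector and the knockout with empty, wild-type and mutant plasmids. Grow three independent transformants of each in the same well-aerated selective medium and harvest at matched density.

If the empty-vector knockout lacks ergosterol and the verified mutant restores it, your protein is active, and precursor buildup would indicate partial impairment. If that control still shows the peak, suspect the strain or the peak assignment, which GC-MS sterol profiling can help resolve.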